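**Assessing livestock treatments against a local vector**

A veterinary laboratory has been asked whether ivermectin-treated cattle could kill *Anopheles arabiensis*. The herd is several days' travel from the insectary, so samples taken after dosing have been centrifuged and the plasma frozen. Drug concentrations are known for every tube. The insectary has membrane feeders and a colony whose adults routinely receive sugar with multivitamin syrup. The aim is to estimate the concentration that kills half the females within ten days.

Feeding the thawed plasma is tempting, but its lethality may differ from that of blood even when controls look normal. At matched ivermectin concentrations, plasma kills fewer *An. dirus* and more *An. minimus*. Neither species therefore predicts even the direction of error in *An. arabiensis*.

Rebuild each meal with fresh, compatible red cells from untreated cattle, to a hematocrit of about 0.35:

Meal concentration = plasma concentration × (1 − 0.35).

Equivalence to fresh blood is unproven, so compare the two in this species at matched, partly lethal concentrations. Freezing whole blood is a poor alternative because mosquitoes may largely refuse it.

The adult diet also needs attention, since prolonged vitamins can inflate an LC50 by more than half. Supply 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, followed by 10% sucrose. Give water alone for 16–20 hours before feeding at 5–7 days old, then return engorged females to sucrose. This appears to help control survival while avoiding most of the inflation. The evidence is limited and concerns other species, so check baseline mortality and LC50 against sucrose-only females from the same cohort.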